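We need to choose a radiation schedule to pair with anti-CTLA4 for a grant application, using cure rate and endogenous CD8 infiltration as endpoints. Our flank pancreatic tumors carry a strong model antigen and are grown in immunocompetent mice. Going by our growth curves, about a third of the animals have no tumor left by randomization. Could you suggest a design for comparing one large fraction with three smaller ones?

First secure engraftment, since early CD8 responses can reject even larger inocula. One intraperitoneal 200 µg dose of CD8-depleting antibody at implantation can yield tumors throughout the cohort. Evidence is thin, so pilot it against isotype. Randomize around day 21, once blood counts recover, expecting dense CD8 infiltrates with exhaustion markers.

Crucially, run both schedules in undepleted mice too, and compare cures and CD103 on tumor-specific CD8 cells. Transient blockade at implantation can abolish this combination's cures, making both schedules look ineffective. That risk remains untested at your three-week start.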